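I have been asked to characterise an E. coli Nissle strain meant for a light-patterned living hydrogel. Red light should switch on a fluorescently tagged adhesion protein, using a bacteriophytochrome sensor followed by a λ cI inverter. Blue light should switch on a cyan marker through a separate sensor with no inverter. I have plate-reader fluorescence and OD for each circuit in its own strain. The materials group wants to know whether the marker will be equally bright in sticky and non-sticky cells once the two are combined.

My first thought was that sticky cells would be dimmer, since they make an extra protein. But the non-sticky cells are also making something. They hold the adhesion gene off with cI, and abundant cI can lower expression from a circuit that has no intended cI site. The single-circuit data cannot show this, so I need the combined strain.

1. I will write out the repressor levels first. In darkness or moderate blue alone, cI is high. In red, with or without blue, it is low. My provisional prediction is therefore a dimmer marker in the non-sticky cells.

2. I will check the maps for a second source of cI. Two inverters would share one pool, and either output would then need both lights. We should have only one.

3. I will read both colours over a red-by-blue intensity grid that includes zero. These red sensors can reach half response at 1–2 µW/cm², so I need dim settings, and I must watch for activation by strong blue. For pulses, average intensity is peak intensity times the fraction of time on.

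4. I will define P as background-corrected cyan fluorescence per OD, dispersing any clumps before reading. At one blue setting that gives a clear signal, R = P(red on) / P(red off). Above one points to suppression associated with cI, and below one points to the cost of the adhesion protein. Near one, the effects could be absent or cancelling.

5. I will repeat this with the red sensor lacking its inverter. If the marker stops following red, the inverter is implicated. That construct switches the opposite way and may peak about sevenfold lower, so its load is different.

6. If doubt remains, I will keep the inverter and delete its output. Suppression should stay while output burden goes. A cI unable to bind DNA would test whether binding matters. Both checks are reasoned but unproven.

The evidence for this effect is narrow and may not carry over to Nissle. A costly adhesion protein could also outweigh it, so I will promise nothing before I have R.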